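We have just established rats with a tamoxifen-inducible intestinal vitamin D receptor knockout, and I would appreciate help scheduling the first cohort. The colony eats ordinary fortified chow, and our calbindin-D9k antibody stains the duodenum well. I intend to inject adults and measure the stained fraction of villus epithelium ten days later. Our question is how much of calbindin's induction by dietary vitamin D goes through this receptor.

Arrange for the receptor to disappear before vitamin D switches calbindin on. Your chow has already induced it, and anything surviving deletion would look receptor-independent. Some targets linger for weeks, so a longer wait is no guarantee.

Begin with a pilot in controls. Withhold vitamin D, exclude ultraviolet B light, and confirm that calbindin falls and then returns on refeeding. Body stores may require starting with the mothers. Agree on mineral support and health monitoring with your veterinarian, and match calcium across diets. I cannot give you established timings for these rats, so let the pilot set them.

Next, deplete knockouts and Cre-negative littermates, give both tamoxifen while staining is low, and verify receptor loss. Only then restore vitamin D, leaving some of each genotype depleted. Refeeding brings back the control signal you need for comparison, so check it against continuously supplemented rats.

For each genotype, induction is refed minus depleted staining. Dependence is 1 − (knockout induction / control induction). Whether established calbindin expression needs the receptor remains a separate question.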